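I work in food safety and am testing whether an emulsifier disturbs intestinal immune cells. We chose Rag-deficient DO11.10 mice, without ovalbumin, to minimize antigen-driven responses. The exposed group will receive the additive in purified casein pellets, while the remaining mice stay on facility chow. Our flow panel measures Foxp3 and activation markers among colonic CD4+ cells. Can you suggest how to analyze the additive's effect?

Change the control diet first, or you could blame the emulsifier for a loss of Tregs caused by the pellets. On chow, this strain can carry a greater proportion of intestinal Foxp3+ cells than wild-type mice, without ovalbumin and with essentially none in thymus and few in spleen. Purified casein diet lowers that population, although some remains.

Put both main groups on the identical purified base, preferably before weaning, and add emulsifier to only one. Keep an untreated chow group to reveal the diet effect separately. Use several cages per group, because microbiota may also contribute.

For each tissue, calculate the additive effect as the exposed value minus the matched-diet control value. Do this for both Foxp3+ percentages and absolute counts. Spleen cannot supply the colon's baseline.

Avoid calling any change antigen-independent, since these cells probably respond to cross-reactive food or microbial antigens. Likewise, Helios, Neuropilin-1 and Treg-specific demethylation would not show that the additive affects thymic Tregs, because the gut background can share all three.

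This pattern has not been consistent between laboratories, so run a small untreated pilot on both diets before dosing.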